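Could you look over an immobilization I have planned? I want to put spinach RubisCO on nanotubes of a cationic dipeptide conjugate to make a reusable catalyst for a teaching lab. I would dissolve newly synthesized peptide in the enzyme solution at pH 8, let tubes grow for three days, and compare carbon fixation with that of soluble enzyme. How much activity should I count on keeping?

Grow the tubes on their own and add the enzyme last. With bacterial RubisCO, some of these peptides are inhibitory while fresh and unassembled, so growing tubes around the enzyme gives low, erratic activity. The isolated tubes do little apparent harm.

Sonicate 10–20 mM peptide for 15 seconds in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0. After 64–72 hours at room temperature, spin at 418,000 g for an hour at 4 °C and replace the supernatant with fresh buffer. Combine about 0.8 mg/mL tubes with up to 1 mg/mL RubisCO for 16–20 hours at 4 °C, then pellet and resuspend.

Is success guaranteed? For spinach, no. This order reliably improves recovery of the bacterial enzyme, to roughly half to four-fifths of soluble activity, but the plant enzyme's sensitivity is unsettled. You can check it through replicate incubations with buffer, fresh peptide, isolated tubes, and a blank matching the peptide's pH and residual trifluoroacetic acid, assayed unspun after the loading time. Prepare your first class batch on isolated tubes.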